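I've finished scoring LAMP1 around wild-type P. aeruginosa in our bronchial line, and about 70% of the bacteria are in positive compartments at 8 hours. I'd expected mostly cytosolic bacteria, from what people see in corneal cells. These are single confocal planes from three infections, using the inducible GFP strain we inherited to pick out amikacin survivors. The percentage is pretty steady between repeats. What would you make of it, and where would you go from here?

A substantial vacuolar population is plausible. Wild-type P. aeruginosa can occupy both vacuoles and cytosol, even in corneal cells, and the balance depends on host cell and type III secretion. However, your 70% describes only bacteria that turn green in cells still attached at 8 hours, and a consistent bias would also repeat well.

My first concern would be the label. If it's arabinose-inducible, induction can reduce type III secretion and cytosolic spread, making wild type look more vacuolar. Cells carrying cytosolic bacteria may also have died, detached or admitted amikacin, enriching for vacuolar survivors. Next, single planes can make neighboring lysosomes look like an enclosing membrane. Also confirm the inherited strain's background and promoter, since the corneal pattern is associated with ExoS producers such as PAO1.

Your construct may be unaffected, so compare cytosolic spread with the parent carrying a type III secretion GFP reporter, and check EGTA-triggered secretion with and without arabinose. If induction reduces either, use the reporter for wild type. It misses bacteria with secretion switched off, so get the overall percentage from inside/outside antibody staining.

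I'd fix at 4, 6 and 8 hours, keeping any induction period constant and recording cell counts and viability. Take stacks at 0.3 µm steps, require a surrounding LAMP1 rim, and score per cell as well as per bacterium, because a few crowded vacuoles can dominate. Include an exsA mutant with inducible GFP as a vacuolar control and, ideally, corneal cells alongside.

If cytosolic bacteria appear early and vanish as cells are lost, use the earlier time. If your line stays intact and mostly vacuolar without induction while corneal cells show cytosolic spread, you have a cell type difference worth pursuing. For ambiguous rims, antibody staining after selective digitonin permeabilization independently tests cytosolic exposure.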